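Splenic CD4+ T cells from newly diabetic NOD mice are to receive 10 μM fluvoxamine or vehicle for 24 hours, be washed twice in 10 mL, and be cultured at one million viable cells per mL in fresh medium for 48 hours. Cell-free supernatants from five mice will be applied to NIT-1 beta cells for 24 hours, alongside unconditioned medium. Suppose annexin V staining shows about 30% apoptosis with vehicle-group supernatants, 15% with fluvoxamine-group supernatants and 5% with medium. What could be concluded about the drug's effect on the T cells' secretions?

Fluvoxamine pretreatment makes the T cells' secretions less able to induce apoptosis in NIT-1 cells. Apoptosis above the medium baseline falls from 25 to 10 percentage points, a reduction of about 60%.

Carried-over drug might protect the beta cells directly, but two washes, each leaving roughly 100 μL, dilute free drug about 10,000-fold before reseeding. Some will remain inside the T cells, but a million occupy only roughly 0.2 μL, so its release should give a small fraction of the treatment concentration and is an unlikely explanation. Reseeding equal viable numbers also corrects for cell loss during treatment. The secretions remain somewhat toxic, and this assay does not identify which factors changed.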